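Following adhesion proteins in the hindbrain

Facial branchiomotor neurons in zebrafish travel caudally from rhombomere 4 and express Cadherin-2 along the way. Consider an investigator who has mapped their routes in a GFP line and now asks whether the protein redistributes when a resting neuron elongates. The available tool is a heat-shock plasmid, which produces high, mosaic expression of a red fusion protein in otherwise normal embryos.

An added cadherin should be disconnected from both neighboring cells and the cytoskeleton. A complete copy can arrest migration when abundant. Preserving the tail while disabling adhesion seems gentler, but mimics a dominant negative, which is thought to act by tying up catenins.

The coding sequence is therefore shortened twice. Extracellular repeats EC2–EC4 are removed, joining EC1 to EC5 behind the intact signal peptide and prodomain. The tail is then replaced by mCherry just beyond the charged residues that follow the transmembrane segment. This protein reports position by associating with resident cadherin in the same membrane.

Expression is induced near migration onset. Because the approach is little tested outside cerebellar granule cells, the brightest neurons must be shown to depart and travel like their nonexpressing neighbors, with the dominant negative serving as a disrupted control. Association with tagged full-length cadherin is established by colocalization and co-immunoprecipitation, and surface residence by membrane counterstaining.

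Finally, fluorescence in each lengthwise third is divided by the whole-cell total, separately for rest and elongation.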